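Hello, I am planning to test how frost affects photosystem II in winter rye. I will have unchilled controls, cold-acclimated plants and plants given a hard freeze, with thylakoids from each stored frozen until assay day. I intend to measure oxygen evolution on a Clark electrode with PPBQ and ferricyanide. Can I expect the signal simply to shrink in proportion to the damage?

Check before assuming so. Freeze-thawed conifer thylakoids can consume oxygen under light despite acceptors, masking working PSII. For cold-stressed rye that is only a risk, and the remedy, nitrogen purging, is established in Scots pine.

Run paired aliquots from all three treatments, with acceptors and a few repeats. Leave one air-saturated. Bubble the other to zero oxygen with nitrogen, regain zero after adding thylakoids, then seal and illuminate. Air traces that are lower, turn downward or go negative indicate oxygen interference.

If all pairs match, keep using air. If any differ, purge every sample and report net yields.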